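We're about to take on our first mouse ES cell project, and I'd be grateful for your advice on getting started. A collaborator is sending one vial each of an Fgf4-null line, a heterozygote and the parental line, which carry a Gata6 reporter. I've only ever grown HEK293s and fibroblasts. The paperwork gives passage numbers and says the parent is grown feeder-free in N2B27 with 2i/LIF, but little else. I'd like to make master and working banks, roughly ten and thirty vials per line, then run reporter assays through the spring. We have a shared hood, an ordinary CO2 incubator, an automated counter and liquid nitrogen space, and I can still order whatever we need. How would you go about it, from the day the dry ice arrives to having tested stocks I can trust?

Put the vials straight into liquid nitrogen, and learn on the parent first, ideally after practising on spare ES cells. Ask your collaborator for backups, genotyping details and the null's exact medium. Plan to grow the null on fibronectin in 2i/LIF plus 10% FBS from the thaw, as it can slow severely over long periods in serum-free 2i/LIF. The other two can stay serum-free.

Order Accutase, ES-tested FBS, gelatin, fibronectin, ready-made N2B27, PD0325901 (1 µM final), CHIR99021 (3 µM) and LIF (1,000 U/ml). Thaw quickly, dilute, spin at 300 g for three minutes and plate in one coated six-well well (gelatin for the parent and heterozygote) at 37°C and 5% CO2. Feed gently each day, and split every two or three days at 15,000 cells per cm², never waiting for confluence. Domed colonies are healthy, and fibronectin helps if they lift. The null may lag even with serum, so set its splits and banking dates from your counts.

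Freeze two insurance vials at the earliest split you can, then ten masters at a million cells each in medium with 10% DMSO. Cool in a freezing container at −80°C overnight before transferring to nitrogen. Handle one line at a time to prevent swaps.

Thaw one master and check recovery, mycoplasma, genotype, Oct4/Nanog and chromosome count (mostly 40). Confirm that Gata6 reports on endoderm differentiation, supplying FGF4 to the null, as it should be essentially off in 2i. Expand that culture into thirty working vials and test-thaw one. Allow six to eight weeks overall, then start a fresh vial monthly. Before assays, match serum exposure across lines, then remove serum at least a day ahead so that it doesn't mask the cells' own signals.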